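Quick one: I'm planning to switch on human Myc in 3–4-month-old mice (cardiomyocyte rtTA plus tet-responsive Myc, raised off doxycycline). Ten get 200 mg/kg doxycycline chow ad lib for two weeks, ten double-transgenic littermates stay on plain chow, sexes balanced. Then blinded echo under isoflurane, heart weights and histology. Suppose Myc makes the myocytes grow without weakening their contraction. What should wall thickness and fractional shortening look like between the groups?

Adult myocytes that grow add muscle to the ventricular wall, and two weeks of Myc should be long enough for that to show. Fractional shortening is the proportional fall in chamber diameter with each beat, so it should hold up if contraction is intact.

Only the induced group gets doxycycline, which can inhibit mitochondrial translation, so I did consider whether the drug could produce the difference. A mouse eating 3–4 g of that chow daily takes in roughly 25–30 mg per kg of body weight, a routine induction dose. To mislead you, it would have to thicken or weaken a healthy adult heart measurably within a fortnight, which is unlikely at that exposure. Isoflurane lowers shortening somewhat, but does so in both groups.

Expect thicker septal and posterior walls in the doxycycline-fed mice, backed by heavier hearts and larger myocyte cross-sections, with fractional shortening about the same as in their plain-chow littermates.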